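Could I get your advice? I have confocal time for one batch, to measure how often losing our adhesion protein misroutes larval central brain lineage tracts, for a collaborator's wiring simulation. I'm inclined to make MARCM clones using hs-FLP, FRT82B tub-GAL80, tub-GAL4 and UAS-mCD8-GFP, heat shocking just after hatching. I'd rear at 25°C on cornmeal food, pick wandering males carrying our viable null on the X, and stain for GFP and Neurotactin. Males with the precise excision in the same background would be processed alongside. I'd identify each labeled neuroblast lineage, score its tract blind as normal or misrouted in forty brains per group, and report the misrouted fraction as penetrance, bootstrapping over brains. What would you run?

Your null is on the X while FRT82B recombines 3R, so the clones will simply be labeled lineages in a male that lacks the protein everywhere. That would be a problem if you were testing cell autonomy, but you want the frequency of misrouting when the protein is lost, and a viable null gives you that. It also avoids protein lingering from a heterozygous clone precursor. Your collaborator's number will describe whole-animal loss, with the precise excision providing the right baseline.

The sampling looks adequate. There are roughly a hundred lineages per central brain hemisphere, and if you label around three to eight per brain, which is my guess, forty brains give 120 to 320 tracts per group. At 20% misrouting, the 95% interval would be about four to seven percentage points either way, somewhat wider if errors cluster within animals, which your bootstrap handles. Each lineage would appear only one to three times on average, so the result is a pooled penetrance across the lineages you label.

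Inherited GAL80 is unlikely to hide clones, since four days of divisions separate heat shock from wandering. A few clones among two hundred lineages should rarely overlap enough to confuse tracing. There is some risk that a badly misrouted tract gets mistaken for a normal neighbor, but GFP ties it to its cell bodies and Neurotactin shows the surrounding tracts, so I expect that to be uncommon. The practical catch is in the cross, because sons get their X from their mother, and an X-linked hs-FLP supplied by the father would give no male clones.

I would run your design as proposed, with forty brains per group scored blind. Before setting the crosses, just confirm from the stock genotypes that hs-FLP is autosomal or already on both the null and precise-excision chromosomes.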